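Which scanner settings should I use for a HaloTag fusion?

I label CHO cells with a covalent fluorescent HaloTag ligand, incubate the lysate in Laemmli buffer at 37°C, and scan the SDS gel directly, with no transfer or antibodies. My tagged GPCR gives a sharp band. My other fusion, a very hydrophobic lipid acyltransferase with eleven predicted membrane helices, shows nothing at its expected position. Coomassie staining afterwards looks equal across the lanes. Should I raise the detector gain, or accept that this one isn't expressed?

**Best answer:** First run a sample that has never been warmed. Your scanner, like a Western, needs the protein to migrate as a band. Very hydrophobic proteins can lose that band even at 37°C, most likely by aggregating, while a GPCR and the bulk protein run perfectly well.

Label fresh cells, because the damage may be permanent. Wash and pellet them, and digest with DNase I so that the lysate can be pipetted. Mix 1:1 with room-temperature 2× Laemmli to reach 2% SDS and 5% β-mercaptoethanol. Divide immediately, then give one tube about 45 minutes at room temperature and the other the same at 37°C. Scan equal loads together, including untagged cells given the same dye and treatments. Add a high-gain scan for faint signal, and keep whichever temperature shows the clearest specific band.

This fix has little evidence behind it, so your own paired lanes are the test. Call expression unconfirmed for now. If neither works, image the cells, try another extraction, and check the plasmid and mRNA. With future membrane fusions, put the unwarmed tube on the first gel.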